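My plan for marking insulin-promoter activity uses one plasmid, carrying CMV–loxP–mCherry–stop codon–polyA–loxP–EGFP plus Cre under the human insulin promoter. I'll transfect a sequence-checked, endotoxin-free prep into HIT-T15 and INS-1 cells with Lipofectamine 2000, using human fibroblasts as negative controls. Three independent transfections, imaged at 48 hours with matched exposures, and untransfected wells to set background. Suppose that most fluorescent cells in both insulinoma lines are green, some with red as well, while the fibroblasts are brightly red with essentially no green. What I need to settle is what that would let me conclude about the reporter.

Green fluorescence here reports plasmid copies that have lost the mCherry cassette, with CMV driving the resulting EGFP. The insulin promoter only has to supply enough Cre for excision, so the question is whether anything else could give the same pattern.

Because Cre and its target share a plasmid, leaky expression in E. coli could recombine some copies before transfection, and a sequence check could miss a minority. Those copies would, however, turn fibroblasts green too. Brightly red fibroblasts have taken up plasmid and express well from CMV, so their lack of green argues strongly against meaningful prior recombination. It likewise argues against readthrough past the stop cassette or general activation of Cre by the nearby CMV enhancer. Untransfected wells account for autofluorescence.

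Unequal delivery is another possibility, since insulinoma cells carrying many more copies might accumulate enough Cre from basal leakage alone. To explain the result, that difference would have to convert most expressing cells in two separate lines while leaving even the brightest fibroblasts unconverted. This is much less likely than the expected action of beta-cell transcription factors on the insulin promoter. If the promoter were inactive, all three cultures would be red, and if it were indiscriminate, all three would contain green cells.

Cells showing both colours are expected, because each receives multiple plasmids that need not all recombine, and mCherry made before excision can persist through 48 hours.

The result would support the conclusion that the reporter works as intended, with insulin-promoter-driven Cre switching it in HIT-T15 and INS-1 cells and no appreciable switching in these fibroblasts. Since excision is irreversible, green marks cells in which the promoter has been sufficiently active at some point since transfection. Its brightness does not measure current promoter strength or insulin output, and selectivity against other cell types would need its own test.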